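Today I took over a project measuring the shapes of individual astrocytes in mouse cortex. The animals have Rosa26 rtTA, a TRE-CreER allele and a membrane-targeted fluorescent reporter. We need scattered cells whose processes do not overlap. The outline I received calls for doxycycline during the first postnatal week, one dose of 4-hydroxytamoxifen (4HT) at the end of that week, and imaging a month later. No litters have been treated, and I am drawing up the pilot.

This outline leaves the Tet promoter idle throughout gestation. It could become uninducible by birth, probably through epigenetic silencing, and higher 4HT would not rescue it. Retinal labeling with both components at Rosa26 needs doxycycline from E2–E4, but I cannot assume that window holds for astrocytes.

I will therefore compare plug-timed E3 and postnatal starts, piloting 1 mg/mL in the dams' water until a day after an identical 4HT dose. Each schedule gets doxycycline-only controls, since long exposure may cause background. I will titrate 4HT only after choosing the start.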